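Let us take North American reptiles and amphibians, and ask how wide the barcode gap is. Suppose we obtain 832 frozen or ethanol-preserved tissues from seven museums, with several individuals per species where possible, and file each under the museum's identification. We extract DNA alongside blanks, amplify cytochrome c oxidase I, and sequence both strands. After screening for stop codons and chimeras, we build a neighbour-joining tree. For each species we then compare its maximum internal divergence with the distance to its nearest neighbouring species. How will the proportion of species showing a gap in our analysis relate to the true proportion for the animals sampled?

Let's follow one animal to the final number. It gets a name, its tissue gets a tube, and we attach the resulting sequence to that name. Blanks, two-strand reads and stop-codon screens check the sequence, but a misidentified or swapped tissue passes them all.

Suppose an animal of species B is filed under A. The maximum divergence within A jumps to the between-species distance. If B is also sampled, the nearest-neighbour distance for both drops to nearly zero. One error can thus erase two gaps, and because we use extremes, additional correct specimens cannot dilute it.

With seven museums, look-alike species and names predating taxonomic splits, some errors are likely. As a rough illustration, 2% would mean 17 tissues, affecting up to about 34 species. Errors only rarely create a gap.

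Sparse sampling pushes the other way by missing variation and close relatives, but that concerns extrapolation to the whole fauna, rather than the truth for these animals.

Our proportion will therefore probably underestimate the true one for the animals sampled. We should use the tree to flag conflicts, re-examine vouchers, update names and re-extract, then report both original and verified proportions. We should keep conflicts that survive checking, since introgression and recent divergence produce real overlap.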